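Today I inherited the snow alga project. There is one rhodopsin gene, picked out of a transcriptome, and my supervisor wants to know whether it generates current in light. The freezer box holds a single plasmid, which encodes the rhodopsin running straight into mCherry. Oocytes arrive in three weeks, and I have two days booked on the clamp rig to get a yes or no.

This plasmid could give me a yes, but it cannot justify a no. Attaching anything directly to the tail, even FLAG, might shut down a good pump. I'll therefore clone a tag-free copy now. That could still fail through poor surface delivery, so I'll also replace any predicted targeting peptide with rat gastric H+/K+-ATPase β-subunit residues 1–105 in the fusion, and put the Kir2.1 trafficking signal between rhodopsin and mCherry. Evidence for this arrangement is slim, so I'll run all three in one batch, alongside a known pump, before calling anything negative.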